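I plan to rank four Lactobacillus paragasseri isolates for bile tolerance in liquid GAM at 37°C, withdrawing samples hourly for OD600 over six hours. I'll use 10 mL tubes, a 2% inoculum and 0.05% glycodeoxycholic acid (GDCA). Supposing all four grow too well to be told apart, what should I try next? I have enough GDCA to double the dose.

Doubling an additive changes the broth as well as the challenge, and your method needs that broth to pour all day. If a medium stiffens, withdrawn samples stop representing the culture. Your isolates could then be ranked on sampling errors of unknown size and direction.

GAM with 0.1% GDCA can gradually turn solid. The evidence is thin and the cause unknown, but I would keep broth work at 0.05%, which permits a six-hour assay, and confirm by hourly tilting that your tubes flow. Glycocholic, taurocholic and taurodeoxycholic acids remain usable at 0.1%, though they are unlikely to be harsher.

For a stronger challenge, move to MRS agar containing about 0.1–0.75% GDCA. Incubate anaerobically for five days, and rank the isolates by the lowest concentration that prevents growth.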